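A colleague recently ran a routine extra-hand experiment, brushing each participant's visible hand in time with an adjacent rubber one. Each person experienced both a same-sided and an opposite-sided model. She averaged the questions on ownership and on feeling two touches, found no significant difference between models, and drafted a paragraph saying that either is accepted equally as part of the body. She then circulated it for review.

This analysis cannot support her conclusion. With the real hand in sight, an opposite-sided model can reduce ownership yet leave the doubled touch nearly intact, so averaging them can mask the reduction. She should score ownership by itself, using items that do not name a side, and compare the models with a paired t-test. Touch belongs in a secondary comparison, which also lets her check its stability, as evidence on that is sparse. The paragraph should rest on the ownership difference and its confidence interval, since nonsignificance alone does not establish equality.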